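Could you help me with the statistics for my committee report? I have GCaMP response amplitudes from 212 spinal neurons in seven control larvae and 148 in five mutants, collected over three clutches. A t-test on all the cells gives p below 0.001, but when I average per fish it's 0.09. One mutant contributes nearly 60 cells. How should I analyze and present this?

Treat the fish as your experimental unit, and report the result as suggestive but not yet established. Cells from one larva share its genotype, health and imaging conditions, so the pooled t-test overstates your evidence, especially with one animal supplying about 40% of the mutant cells.

I'd fit a linear mixed model with genotype and clutch as fixed effects and fish as a random intercept. In R with lmerTest, that is `lmer(log(amplitude) ~ genotype + clutch + (1 | fish), data = d)`. Give every fish a unique ID, use the log only if amplitudes are positive and skewed, and request Kenward-Roger degrees of freedom because you have only 12 animals. Three clutches are too few to estimate a random effect well. Check that each contains both genotypes, since otherwise clutch and genotype are partly confounded. Expect a p-value nearer 0.09 than 0.001.

A Welch t-test on fish means is also defensible, and easier to explain if the clutches look alike. Choose your primary analysis before running anything else. Keep the heavily sampled mutant, but check whether its expression or sampled region was unusual, and refit leaving out each fish in turn to see whether the effect size holds.

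For the figure, show cells as faint dots grouped by fish, with large symbols for fish means, colored by clutch. Lead with the effect size, for example: "Amplitudes were X% lower/higher in mutants (95% CI A to B, p = P; 148 cells from five mutants, 212 from seven controls, three clutches)." Mention the per-fish p of 0.09 as well, which leaves a real difference quite possible.

Your committee will want a next step, so use the variation between fish and the smallest effect you care about to set a follow-up sample size in advance. More larvae, at around 15 to 25 cells each, will buy far more power than more cells per larva.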